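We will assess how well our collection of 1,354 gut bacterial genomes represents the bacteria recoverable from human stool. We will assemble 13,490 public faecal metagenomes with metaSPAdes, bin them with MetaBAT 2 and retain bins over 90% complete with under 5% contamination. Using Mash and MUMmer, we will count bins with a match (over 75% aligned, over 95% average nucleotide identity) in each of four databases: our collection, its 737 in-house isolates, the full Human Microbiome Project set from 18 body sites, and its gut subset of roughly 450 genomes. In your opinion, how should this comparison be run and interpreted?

A larger database has more chances to match, so I first wondered whether yours could win on size alone. However, your question is how much of the recoverable stool community it covers, and extra genomes help at 95% identity only if they add diversity that is present in stool. That is real coverage. Size would matter for a claim of greater efficiency per genome, and your 737 isolates and the two HMP sets already give useful perspective on that.

The denominator needs more care. High-quality bins favour abundant organisms that assemble well, and common species recur across many samples. All four databases face the same bins, so the comparison is fair, but a high matched fraction can coexist with many missing rare species.

I would run it as planned, shortlisting generously with Mash, confirming with MUMmer, calculating aligned fraction relative to the bin and counting each bin once per database. Report the fraction matched, the shared and unique matches, and the same figures after clustering bins into species. Note any HMP genomes included in your collection. A higher fraction means better representation of the bacteria recoverable by stool assembly, and frequent unmatched species are your next culturing targets.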